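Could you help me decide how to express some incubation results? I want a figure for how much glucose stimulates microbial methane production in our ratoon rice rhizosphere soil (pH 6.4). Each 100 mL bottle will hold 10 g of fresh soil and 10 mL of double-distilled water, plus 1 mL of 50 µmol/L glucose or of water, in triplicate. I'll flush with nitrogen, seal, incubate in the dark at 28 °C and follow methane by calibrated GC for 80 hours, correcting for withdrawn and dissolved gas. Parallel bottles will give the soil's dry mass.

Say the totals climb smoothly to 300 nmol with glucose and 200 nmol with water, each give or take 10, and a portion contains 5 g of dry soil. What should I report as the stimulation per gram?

The difference is 100 nmol per bottle, so I first want to check that the glucose could supply it. One millilitre at 50 µmol/L contains 50 nmol, and each glucose can yield three methane molecules, giving a ceiling of 150 nmol. The excess is two-thirds of that. This is efficient conversion, but possible in an already reduced soil, and any extra breakdown of native carbon would still count as stimulation.

Could the glucose instead release methane chemically or physically? It is neutral and ends up at only about 3 µmol/L, far too dilute to salt out gas. Even complete fermentation would give roughly 100 to 150 nmol of acid, which is trivial against the buffering of 5 g of soil. Glucose has no plausible chemical route to that much methane in the dark at 28 °C and pH 6.4. Wetting and shaking can release trapped gas, but the controls get the same handling, so that cancels in the difference.

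I also wonder about the water, since 10 mL saturated with air carries roughly 2.5 µmol of oxygen, more than enough to oxidise all the glucose. The nitrogen flush and reduced soil should remove most of it, and degassing the liquids beforehand is sensible. Serious carryover would cause a lag or erase the glucose response, though, and smooth accumulation with a clear excess argues against that.

So I would report a stimulation of 20 nmol CH₄ per gram of dry soil over 80 hours, from (300 − 200)/5. The uncertainty is about ±3 nmol/g if the two ±10 values are independent. That is 60 versus 40 nmol/g, a 50% increase, or an average extra 0.25 nmol per gram per hour. I would state the dose alongside it, 10 nmol glucose per gram of dry soil, because the figure is specific to that small addition.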